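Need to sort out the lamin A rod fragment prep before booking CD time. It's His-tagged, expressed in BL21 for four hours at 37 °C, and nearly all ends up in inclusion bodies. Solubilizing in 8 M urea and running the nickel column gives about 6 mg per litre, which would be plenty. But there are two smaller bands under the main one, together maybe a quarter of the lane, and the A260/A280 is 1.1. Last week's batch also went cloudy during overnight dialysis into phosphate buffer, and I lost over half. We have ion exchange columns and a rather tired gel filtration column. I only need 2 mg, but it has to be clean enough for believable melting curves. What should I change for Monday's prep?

Add an anion exchange step in urea, then refold into higher salt. Your ratio suggests nucleic acid, the smaller bands are probably truncations, and the cloudiness is probably the rod assembling or aggregating as the urea drops.

Grow two litres. Lyse with protease inhibitors, nuclease and 2 mM MgCl2, then wash the inclusion bodies twice with 1% Triton X-100 and 1 M NaCl, and once without detergent. Run the nickel column in fresh 8 M urea with 0.5 M NaCl.

Exchange into 8 M urea, 20 mM Tris pH 8, and elute from a Q column with a shallow gradient to 0.5 M NaCl (check that your fragment's pI is below 7). Nucleic acid elutes late and truncations often separate. Pool narrowly, aiming for 95% purity and an A260/A280 near 0.6 to 0.7. Use gel filtration only if the bands persist.

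Dialyse at about 0.2 mg/ml through 4, 2, 1 and 0 M urea in 20 mM Tris pH 8 with 300 mM NaCl. Try a small aliquot first, and go to 500 mM if it clouds. Finish in 10 mM phosphate at the same pH and salt, since Tris drifts on heating.

That salt is fine for melts at 222 nm in a 1 mm cell. Spin just before measuring, determine the concentration afterwards, and keep the last dialysate as your blank.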